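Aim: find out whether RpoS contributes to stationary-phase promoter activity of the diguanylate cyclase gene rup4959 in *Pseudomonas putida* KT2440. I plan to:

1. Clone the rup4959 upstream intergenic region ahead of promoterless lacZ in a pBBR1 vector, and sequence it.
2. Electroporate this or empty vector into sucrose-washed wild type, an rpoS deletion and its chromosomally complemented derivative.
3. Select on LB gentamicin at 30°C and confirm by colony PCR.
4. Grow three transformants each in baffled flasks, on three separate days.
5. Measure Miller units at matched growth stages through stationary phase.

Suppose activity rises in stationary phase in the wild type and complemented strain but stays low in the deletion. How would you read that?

We have a signal that disappears with rpoS and returns when the gene is restored, so let's ask what else could produce that pattern. A secondary mutation or a polar effect of the deletion should persist after complementation, which makes both unlikely. The mutant might reach stationary phase later, but sampling at matched stages across the time course addresses that.

Could the deletion simply be dying? RpoS supports stress survival, and dead cells still contribute to optical density. That matters mainly during prolonged starvation, however, and would poorly explain a failure to induce as growth stops. Beta-galactosidase is also fairly stable, so a normal rise is unlikely to have come and gone between samples.

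Then we have the reporter. pBBR1 replicates well in KT2440, gentamicin is a suitable selection, and the host has no native LacZ to confuse the assay. The empty vector measures background and readthrough in each strain. Plasmid copy number can shift with physiology, but it would need a substantial, RpoS-dependent increase specifically in stationary phase to explain the whole result, and nothing here suggests that. Multiple promoter copies might titrate a regulator and alter the size of the response, but all three strains carry the same construct.

What remains open is mechanism. RpoS could recognize this promoter itself or control another factor that acts on it. Both would give this result, and both satisfy our aim, which asks only whether RpoS contributes.

I would go ahead as planned and read the result as good evidence that RpoS contributes, directly or indirectly, to stationary-phase activity of the rup4959 promoter under these conditions. With chromosomal rescue and matched growth stages, the risk of an artifact looks low, and I would be quite confident in that reading.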